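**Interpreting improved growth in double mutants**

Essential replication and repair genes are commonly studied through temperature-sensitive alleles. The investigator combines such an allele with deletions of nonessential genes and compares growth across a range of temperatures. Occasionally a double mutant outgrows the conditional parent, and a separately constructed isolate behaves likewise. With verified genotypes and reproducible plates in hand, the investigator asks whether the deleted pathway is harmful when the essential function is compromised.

The first task is to establish that the original defect is still present. Many conditional alleles encode unstable proteins, and anything that replenishes the protein will improve growth. A mutagenic allele can also produce its own suppressors, which may be selected even at permissive temperature. Because every construction undergoes this selection, matching isolates do not demonstrate causation.

Begin with an immunoblot of the very isolates whose growth was scored. Culture them beside the wild type and single mutant at permissive temperature, then shift all cultures until the single mutant's protein is depleted. Three hours at 35°C is a starting point for yeast DNA ligase, although other proteins need their own timing. Normalize to a loading control and compare each isolate with the single mutant. An isolate with restored protein reveals nothing about tolerating a shortage. Describe its rescue as associated with restored protein, and make no pathway claim.

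Next, remove a second gene devoted to the same pathway, avoiding those with substantial outside functions. If growth is unaffected, the pathway is an unlikely explanation.

Examine important combinations in fresh tetrads, including expected interactions that a screen missed, since selection can make a lethal pairing appear harmless. Blot any rare survivors. A degron allele provides an independent test.

Finally, determine why any protein returned. Suppression is only an inference until tested, its frequency is unknown, and the deletion could itself change abundance. Backcross to see whether rescue separates from the deletion, reintroduce the deleted gene, and sequence the conditional allele.

A pathway role is justified when protein remains low, other deletions agree, and rescue both follows the deletion and is reversed by complementation. Blots cannot exclude changes that restore activity or bypass the defect. Where the mutant protein is stable but inactive, the argument must rest on genetics.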